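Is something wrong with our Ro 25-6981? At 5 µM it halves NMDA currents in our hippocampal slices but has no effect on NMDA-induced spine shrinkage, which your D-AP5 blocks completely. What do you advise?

Your Ro is probably fine. Halving the current is about what you'd expect, since it spares GluN2A diheteromers and only partly inhibits triheteromers.

Most likely, the shrinkage depends on agonist binding to GluN2B rather than ion flow. D-AP5 stops NMDA from binding, whereas Ro reduces channel opening allosterically and can leave that signaling intact. The other possibility is that the remaining current supplies enough calcium to shrink spines.

To separate these, repeat the experiment in 100 µM 7-chlorokynurenate or 10 µM L-689,560, which block opening through the glycine site. Preincubate for 15 to 20 minutes, omit added glycine and D-serine, and interleave vehicle, AP5 and blocker-only slices. Check that the current is abolished at the NMDA and magnesium concentrations you use for imaging.

If shrinkage persists, it is probably flux independent, which you can confirm with MK-801, remembering that its block needs prior channel opening. If shrinkage disappears under both blockers, the current left by Ro was probably sufficient.

I wouldn't replace the Ro or raise the dose, which would cost you selectivity. Nor does this result exclude GluN2B. To test that subunit, block its glutamate site with 2 µM conantokin-G, applied 40 minutes before recording and throughout. That should largely prevent shrinkage, at least in acute juvenile CA1 slices. It also inhibits triheteromers and its selectivity is incompletely characterized, so confirm with a sparse knockdown or deletion with rescue.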